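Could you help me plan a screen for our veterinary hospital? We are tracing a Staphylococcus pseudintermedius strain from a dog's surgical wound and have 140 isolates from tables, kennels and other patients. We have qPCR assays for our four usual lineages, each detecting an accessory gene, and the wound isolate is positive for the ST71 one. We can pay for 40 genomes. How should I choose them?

Keep the ST71 positives, but hold on to the negatives too. Accessory genes can disappear within a clone, so close relatives of your wound isolate might not amplify.

Calibrate every assay with known positives and negatives at similar DNA input, placing Ct cutoffs just beyond the early true signals. Test ST71 negatives for the other lineages, commonest first, and eliminate only unambiguous positives. Sequence the species-confirmed remainder plus assorted ST71 positives, then compare whole genomes. I don't know how stable your marker is, so search the reads of any PCR-negative match for it.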